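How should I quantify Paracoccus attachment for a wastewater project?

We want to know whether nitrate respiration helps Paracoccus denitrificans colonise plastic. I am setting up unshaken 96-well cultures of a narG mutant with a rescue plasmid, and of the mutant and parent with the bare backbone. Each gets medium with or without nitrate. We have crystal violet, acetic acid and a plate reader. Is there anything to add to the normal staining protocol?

The normal protocol dissolves all the dye in a well together, which loses track of where the cells were. Nitrate-driven biofilm may lie mostly on the oxygen-starved base, while a separate band forms at the waterline. A bare backbone can swell that band enough to bury a twofold effect. Whether this happens in Paracoccus is something you will have to check.

Start by adding parent and mutant with no plasmid, each with and without nitrate. They give the cleanest test of narG and reveal what the backbone or its selection does to the baseline. Use 200 µL cultures in flat-bottom wells, preferably breakaway strips, and commit to a primary measure, such as base staining.

The essential moment comes after staining and drying. **Photograph from the side and beneath, and grade band and base individually before adding solvent.** Totals are adequate if the band is modest or the effect is large, around fourfold or more. An unchanged total with a thick band settles nothing.

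Where the band dominates or varies by strain, collect two fractions:

1. Deliver 50 µL of 30% acetic acid to the base without touching the sides. Leave it covered and still for 15 minutes.
2. Transfer everything into 50 µL of solvent in a clean plate.
3. Add 250 µL to the original well, wait 15 minutes, and take 100 µL for reading.
4. Measure both at 590 nm and subtract blanks handled the same way.
5. Multiply by dilution factor and extraction volume, which means 2 × 50 for the base and 1 × 250 for the band.
6. Compare the strains' nitrate responses for base, band and total.

This fractionation is only a proposal. Verify that it strips the base, preserves the band, and recovers as much dye as parallel wells extracted whole. If it fails, quantify photographs of the base. Check the rescue independently by measuring nitrite production.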